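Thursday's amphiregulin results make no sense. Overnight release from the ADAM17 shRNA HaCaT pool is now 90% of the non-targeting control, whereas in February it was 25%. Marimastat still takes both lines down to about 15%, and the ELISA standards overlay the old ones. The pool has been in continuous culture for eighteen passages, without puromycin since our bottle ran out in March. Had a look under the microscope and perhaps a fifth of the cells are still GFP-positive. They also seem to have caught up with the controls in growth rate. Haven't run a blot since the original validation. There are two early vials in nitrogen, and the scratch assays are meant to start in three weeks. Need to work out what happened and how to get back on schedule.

The pool has almost certainly been overtaken by cells that lack or have silenced the hairpin. Eighteen passages, lapsed selection and recovered growth all fit. So do the numbers: a fifth of cells releasing at 25% and the rest at 100% gives 85%. Marimastat and the standards show that the assay is fine. I'll restart from frozen stock.

1. Today, order puromycin and thaw one early vial, with early control cells if available. Keep the second vial in reserve and save lysate from the drifted pool.
2. Once the cells recover, select at the original dose (typically 1 to 2 µg/mL), with parental cells as a kill control.
3. In week two, check GFP by flow, blot for ADAM17 and repeat the ELISA, looking for about 25% of control. Add 10 mM 1,10-phenanthroline to the lysis buffer to prevent ADAM17 autocleavage. Test for mycoplasma and freeze ten vials.
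4. In week three, expand and pilot the scratches, removing puromycin a couple of days beforehand. Slower growth could look like slower migration, so I'll titrate a mitomycin C pretreatment for both lines.

If the thaw is poor, I can sort GFP-bright cells from the current pool or transduce afresh, so I'll keep it going and check our virus stock now. From here on, I'll maintain selection, check GFP at each split and return to the bank every six passages.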